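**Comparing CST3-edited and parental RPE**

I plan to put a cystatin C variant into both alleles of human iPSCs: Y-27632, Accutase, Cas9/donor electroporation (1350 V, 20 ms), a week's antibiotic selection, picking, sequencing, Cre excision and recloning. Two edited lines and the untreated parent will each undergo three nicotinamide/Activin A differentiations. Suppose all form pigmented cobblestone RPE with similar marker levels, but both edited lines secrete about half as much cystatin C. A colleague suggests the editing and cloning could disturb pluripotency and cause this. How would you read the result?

Let's start with what we measure: cystatin C accumulating in the medium, which depends on how many RPE cells we have, how mature they are and how much each releases. If the variant did nothing, what else would halve that signal?

Our colleague's route is possible in principle, because the edited lines went through stresses and bottlenecks that the parent did not. But electroporation and selection stress are largely transient, and many divisions separate them from mature RPE. A lasting defect in pluripotency should show up as poor differentiation, patchy pigment, contaminating cell types or altered markers. We see none of those. We would need a hidden change that spares RPE identity yet halves the very protein whose gene we edited, to the same extent in two lines. Ordinary clonal variation could shift secretion somewhat, but that coincidence is unlikely, particularly if the lines came from separate original picks.

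We should also ask whether the protein is present but poorly seen. A substitution within an antibody epitope could lower an immunoassay signal. That cannot apply to a change in the cleaved signal peptide if the mature protein is unchanged, and for a mature-protein variant a second antibody would resolve it.

Finally, Cre normally leaves a loxP site, which could affect expression if it sits in a regulatory or splicing element. In an ordinary intronic position it is usually harmless, and normal CST3 transcript levels would largely dispose of that concern.

So we read this as the CST3 variant reducing cystatin C secretion by about half, and disturbed pluripotency is a poor explanation. We would report secretion per cell, then compare transcript and intracellular protein to distinguish lower production from retention or degradation. A reverted clone would strengthen the attribution, but the straightforward reading stands.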